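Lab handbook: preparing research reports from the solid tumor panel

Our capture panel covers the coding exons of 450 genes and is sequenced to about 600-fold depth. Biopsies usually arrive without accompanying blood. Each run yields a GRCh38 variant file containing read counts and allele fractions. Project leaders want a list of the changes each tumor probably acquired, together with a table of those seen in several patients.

1. Check the gnomAD release first, and annotate normalized calls with current ancestry-matched frequencies. Old releases omit some very common coding alleles, and deeper sequencing cannot repair a failed lookup.
2. Write "not found" for absent entries. A zero would falsely assert rarity.
3. Exclude anything over 5% in gnomAD exomes, gnomAD genomes, ExAC, 1000 Genomes or a local panel. One source suffices for exclusion, because each has gaps.
4. At every upgrade, refilter a fixed call set and record 100 × (new removed − old removed) / old removed, by variant type and previous absence. In exomes, replacing v2.1.1 with v4.0 can remove roughly a quarter more. That figure is thinly supported, so our panel needs its own.
5. Search another local resource for frequent survivors, since overlooked polymorphisms resemble hotspots.
6. Review database quality flags and allele numbers for exclusions, because these can include artifacts and real mutations.
7. Flag variants when over half their carriers have allele fractions of 40–60%, as inherited heterozygous alleles often do. Only matched normal tissue confirms somatic origin.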